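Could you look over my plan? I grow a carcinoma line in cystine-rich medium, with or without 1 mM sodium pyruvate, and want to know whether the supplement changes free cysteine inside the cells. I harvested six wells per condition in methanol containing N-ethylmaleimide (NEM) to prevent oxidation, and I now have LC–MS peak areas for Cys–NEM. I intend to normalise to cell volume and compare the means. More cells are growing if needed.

A Cys–NEM peak forms during extraction and draws on two pools: free cysteine, and cysteine reversibly bound to pyruvate as 2-methyl-2,4-thiazolidine dicarboxylate (2MTDC). As NEM consumes the first, the second releases more. Even 0.5 mM NEM can thus erase the difference you are seeking.

Harvest new wells in plain 80% methanol. Use HILIC–MS to measure 1DC and 3GC, the stable conjugates that cysteine forms in living cells with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate. Both appear at [M+H]⁺ 194.0482, so identify them against labelled standards.

Match extracts by cell volume, spike the standards equally, divide each peak area by its standard's, and express pyruvate-treated wells relative to controls. Measure 2MTDC in an unspiked aliquot, because NEM-quenched standards would deplete it.

Lower conjugates with higher 2MTDC and undiminished Cys–NEM indicate sequestration, provided triose phosphates and conjugate export are unchanged. These surrogates give fold changes only, and their validation is limited, so check that they fall with 0.5 µM erastin. Keep your existing data as total available cysteine.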